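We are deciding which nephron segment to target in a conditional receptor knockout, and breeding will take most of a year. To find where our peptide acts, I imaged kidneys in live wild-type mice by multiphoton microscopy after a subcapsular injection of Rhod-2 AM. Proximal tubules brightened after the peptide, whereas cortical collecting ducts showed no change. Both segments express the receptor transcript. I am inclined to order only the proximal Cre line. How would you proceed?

Hold the order until you have tested ducts that demonstrably contain dye. Your injection route favours proximal tubules and barely stains collecting ducts, so it would produce this pattern even if both segments responded. Adding sulfinpyrazone will not close the gap.

1. Reload in new mice by micropuncture. Pilot about 100–200 µM Rhod-2 AM in saline, infused slowly into superficial distal tubules or the adjoining interstitium, and leave about 30 minutes for ester cleavage.
2. Inspect the branching, cobblestone ducts. They should be intact, flowing and diffusely brighter than uninjected ones. This check matters because the approach has had little validation.
3. Acquire matched baseline and peptide periods at around 1 Hz. Spontaneous transients can roughly triple the fluorescence, and mistaking them for responses could also send you to the wrong line.
4. Compare each mouse's change in background-subtracted F/F₀ and spike rate with vehicle controls. Watch lumen diameter for indirect flow effects, then apply local ATP.

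If loaded ducts answer ATP but not your peptide, the calcium data favour the proximal line. If they respond beyond vehicle, keep both segments as candidates.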